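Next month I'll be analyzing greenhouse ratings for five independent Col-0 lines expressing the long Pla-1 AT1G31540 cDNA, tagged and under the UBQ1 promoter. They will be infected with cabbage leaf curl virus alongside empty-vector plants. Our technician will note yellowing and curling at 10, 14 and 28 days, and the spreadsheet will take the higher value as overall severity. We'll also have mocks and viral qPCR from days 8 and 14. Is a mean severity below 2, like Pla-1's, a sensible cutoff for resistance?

**Best answer:** That cutoff could reject lines that are working. Go back to the technician's two original columns and analyze each one.

Expect this transgene to keep plants much greener, with roughly a tenth of the viral DNA or less during the first two weeks. Expect nearly the usual amount of curling as well. Once curling is established in two leaves, your spreadsheet returns at least 3, however green the plant is.

For each line and date, use a Mann–Whitney test to compare yellowing with the infected empty-vector group, then repeat it for curling. Don't pool the dates, because the benefit for yellowing weakens by day 28. If a line's mocks curl too, suspect an effect of the transgene itself.

Next, put the qPCR results into copies per picogram of total DNA, and divide the control value by each line's value. Less yellowing with no drop in virus would suggest tolerance. Where independent lines show both less yellowing and less virus, report partial resistance and state the curling result beside it.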